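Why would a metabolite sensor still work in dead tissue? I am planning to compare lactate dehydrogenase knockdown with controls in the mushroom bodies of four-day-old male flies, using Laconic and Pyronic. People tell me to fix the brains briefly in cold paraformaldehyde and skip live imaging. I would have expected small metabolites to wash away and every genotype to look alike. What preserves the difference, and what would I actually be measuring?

Why the signal survives is unknown, but it does survive. In briefly cold-fixed adult male mushroom bodies, knocking down lactate dehydrogenase (Ldh) raises the Laconic YFP/CFP ratio and lowers the Pyronic ratio in the γ lobes. Neither changes detectably in the Ldh-poor α lobes. Both sensors lose FRET when they bind their metabolite, so those shifts mean less lactate and more pyruvate. Insisting on live imaging would add work that your comparison doesn't require.

Here is the procedure.

1. Express each sensor in knockdown flies and background-matched controls. R14H06-Gal4 is the driver with which this is established.
2. Dissect in PBS, fix in ice-cold 4% paraformaldehyde for 30 to 45 minutes, and mount. Above all, keep the handling and timing identical across genotypes.
3. Excite at 458 nm. Simultaneously collect the donor at 480–500 nm, the acceptor at 525–545 nm and autofluorescence at 595–615 nm.
4. Correct for background and autofluorescence by linear unmixing.
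5. Average YFP/CFP over each lobe in a single 1 μm slice through its widest part. Check that your software puts YFP on top, because the inverse ratio reverses the reading.
6. Compare genotypes in both γ and α lobes with both sensors. A uniform optical artifact would not produce opposite shifts confined to the γ lobes.

As for what you are measuring, it is a relative metabolite difference between brains that went through the same preparation. The neurons may use Ldh to maintain a resting lactate pool, or they may make lactate under the hypoxia or stress of dissection and early fixation. The genotypes separate either way, but calling the difference a resting one takes a matching result in living flies. You also get no time course or absolute concentration.

For your four-day-old males, fix both genotypes side by side and report the γ lobe result as a relative difference in fixed tissue.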